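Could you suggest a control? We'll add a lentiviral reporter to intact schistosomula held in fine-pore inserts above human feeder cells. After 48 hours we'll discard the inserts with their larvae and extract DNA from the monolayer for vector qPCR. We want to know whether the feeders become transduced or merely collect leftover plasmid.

The usual control is an antiretroviral, and having whole larvae in the well gives me pause. A blocking test misleads if the blocker can't act in the material being measured. In schistosomula, even drugs needing no activation can leave provirus undiminished, possibly through poor access, so those worms need heat-inactivated vector and junction sequencing instead.

Your larvae may well ignore the drug too, but they leave with the inserts. Their provirus doesn't contribute to your answer.

Use the ordinary inhibitor comparison. Add 10 μM nevirapine or solvent before the vector, maintain it until harvest, and include a well without vector for background. A large drop with nevirapine supports transduction of the feeders, whereas leftover plasmid will be unaffected.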